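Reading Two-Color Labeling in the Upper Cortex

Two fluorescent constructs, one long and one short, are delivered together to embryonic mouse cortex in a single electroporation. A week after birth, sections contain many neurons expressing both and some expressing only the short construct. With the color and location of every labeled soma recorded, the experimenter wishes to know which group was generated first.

Dilution suggests that the long construct runs out early and marks the oldest neurons. Expect the opposite. Tissue seems to sieve DNA, holding long plasmids near the ventricle while short ones also reach older, departing cells. Neurons with only the short construct thus tend to be earlier-born and deeper, and double-labeled neurons migrate past them. Compare the groups' mean distances from the pia within each animal, expecting overlapping bands tens of micrometers apart. Because the mechanism has only indirect support, check that equalizing length and supercoiling removes the separation.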